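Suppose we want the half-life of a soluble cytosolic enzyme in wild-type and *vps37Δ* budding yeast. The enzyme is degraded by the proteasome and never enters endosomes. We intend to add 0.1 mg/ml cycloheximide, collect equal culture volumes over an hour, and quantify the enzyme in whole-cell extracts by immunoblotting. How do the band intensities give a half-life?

Each band reflects the enzyme left by the balance of synthesis and destruction. For an amount P, synthesis rate s and first-order degradation constant k, dP/dt = s − kP. Cycloheximide brings s close to zero, giving P(t) = P(0)exp(−kt).

A surface protein would need another term for return from endosomes, and the drug cannot be assumed to leave that term alone. At this dose it prevents detectable recycling of plasmid-expressed Fur4-GFP in starved and refed *vps37Δ* cells, which is why that return is measured by promoter shutoff without the drug. Our enzyme never visits endosomes, however, and we are measuring its total amount. There is no recycling term to lose in either strain.

Taking logarithms gives ln[P(t)/P(0)] = −kt. Keep the bands within the detector's linear range, subtract background, correct for loading against a stable protein, and divide by the time-zero value. Plot the natural logarithm against time and check that it is straight, with slope −k. Run the ordinary cycloheximide chase and report ln(2)/k for each strain.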